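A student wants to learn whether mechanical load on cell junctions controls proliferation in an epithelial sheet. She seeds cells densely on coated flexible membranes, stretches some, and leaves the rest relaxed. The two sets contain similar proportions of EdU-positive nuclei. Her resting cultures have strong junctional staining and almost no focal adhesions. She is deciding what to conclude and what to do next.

**1. How can stretching produce these counts?**

Strain passes through matrix attachments into the cells and across their junctions. At the matrix it can activate focal adhesion kinase (FAK), which favors proliferation, while at junctions it can suppress proliferation. EdU reports only the balance. Equal counts could therefore mean no response or two opposing ones. Her resting images cannot decide this, because FAK can respond where focal adhesions are hard to see.

**2. What experiment separates the possibilities?**

She should shut down FAK before loading the cells and test the junctions while it remains off. That takes relaxed and stretched membranes for each of four treatments: vehicle, inhibitor, inhibitor plus control knockdown, and inhibitor plus α-catenin knockdown.

She grows confluent cultures for about 40 hours in normal calcium. Both members of each inhibitor pair receive PF-573228 continuously, beginning two hours before stretch. Starting from 10 µM, she titrates to the least drug that blocks FAK activation while preserving attachment and countable labeling. She maintains 20% uniaxial stretch for eight hours, adding 10 µM EdU at hour six. On parallel membranes, she checks that basal FAK phospho-Tyr925 rises with stretch unless the drug is present. If both readouts stay flat, she checks strain transfer.

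**3. What would justify a conclusion?**

For each treatment, she computes R, the stretched EdU fraction over the relaxed fraction, and compares log R across at least four independent experiments. Masking is supported if R is about one with vehicle, falls with inhibitor, and returns toward one with added α-catenin knockdown but not control knockdown.

She can corroborate this by activating RhoA without stretch, verifying that vinculin builds up at junctions rather than matrix adhesions. That inhibition should be lost in isolated cells or at about 40 µM calcium, though partial knockdown may spare it. Any blebbistatin control should last only about eight hours to avoid nuclear fragmentation.

Support is limited and other labs report mixed outcomes, so she should try a second FAK blockade and allow for junctional load stimulating her cells.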